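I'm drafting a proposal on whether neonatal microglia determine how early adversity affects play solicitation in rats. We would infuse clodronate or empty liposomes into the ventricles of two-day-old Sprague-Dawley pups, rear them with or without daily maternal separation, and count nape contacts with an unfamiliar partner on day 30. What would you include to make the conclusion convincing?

Above all, include animals that meet the stress without any liposomes. Give each rearing condition a saline group and an uninjected group alongside your two treatments, with numbers sufficient to detect an interaction. Your intended control has an effect of its own: a day after injection at this age, frontal cortex holds proportionally fewer amoeboid microglia than it does after saline. An apparent rescue of play could thus involve a deficit that your methods helped produce.

Check the vehicle in a few additional litters at 24 hours, classifying each cell as branched or unbranched. Averaged branching measures won't reveal the change.

Why would a drug-free vehicle affect the response to stress? Nobody knows yet that it does. Microglia engulf liposomes, and one idea is that doing so adds a second challenge to separation. The cold anesthesia used for newborns is another candidate. The extra groups distinguish vehicle from procedure either way.

Propose all eight groups, and commit to liposome-free depletion if separation affects nape contacts clearly more with empty liposomes than with saline.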